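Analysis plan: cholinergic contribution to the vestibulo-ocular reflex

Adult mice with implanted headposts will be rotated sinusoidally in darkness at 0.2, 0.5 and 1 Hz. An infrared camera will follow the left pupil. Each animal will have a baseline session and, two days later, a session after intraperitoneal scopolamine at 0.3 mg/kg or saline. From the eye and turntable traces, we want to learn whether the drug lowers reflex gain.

The recorded eye will receive brimonidine 0.2%/timolol 0.5% plus pilocarpine in every session, including baselines and saline controls. Pilocarpine normally keeps the pupil small enough to track in darkness, but scopolamine blocks the sphincter receptors it needs. Brimonidine weakens the opposing dilator by reducing noradrenaline release. Treating only the scopolamine group would confound the drops with the injection.

The advantage over pilocarpine alone rests on reported experience, so we will first pilot this unvalidated schedule under scopolamine in darkness:

1. Apply 1–2 μL of brimonidine/timolol at injection.
2. Five minutes later, apply 1–2 μL of 1–2% pilocarpine. Wick away the excess after each drop.
3. Start recording about 15 minutes afterward, and finish within 90 minutes of injection.

We will keep the smallest dose that sustains tracking. Because brimonidine can sedate and timolol can slow the heart, we will monitor alertness and temperature and compare the combination with pilocarpine alone in saline mice.

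Gain, eye amplitude divided by table amplitude, will be compared at matching times after correcting the calibration for pupil diameter.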